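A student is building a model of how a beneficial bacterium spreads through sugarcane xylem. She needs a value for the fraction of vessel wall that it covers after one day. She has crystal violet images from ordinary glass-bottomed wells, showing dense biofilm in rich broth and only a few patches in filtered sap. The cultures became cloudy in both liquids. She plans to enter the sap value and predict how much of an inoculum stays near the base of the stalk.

**1. What matters most before she enters a value?**

She should remeasure coverage in sap on glass coated with carboxymethyl cellulose (CMC) and dopamine, which imitates the cellulose-rich vessel wall. Her cells grew, but may have lacked a suitable surface. Bare glass can give severalfold lower coverage, so her model could retain too few bacteria near the base.

**2. How does she prepare that surface?**

She dissolves sodium CMC to 10 mg/mL in 0.1 M MES at pH 5.5 and adds one-third volume of ethanol. One molar equivalent of DMTMM goes in next, followed 15 minutes later by 0.7 equivalents of dopamine hydrochloride. After a day of stirring in the dark at room temperature, she dialyzes against 1% NaCl for two days and water for three, then freeze-dries the product for storage at −20°C. Absorbance at 280 nm, read against standards, should indicate about 2.5 dopamine groups per 100 glucose units.

She makes aqueous solutions at 0, 5, 10 and 20 mg/mL, adds 20 µL of 1 M NaOH per mL, and leaves them on glass overnight at 37°C. After three rinses, Calcofluor White fluorescence confirms the coating.

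**3. How does she obtain the value, and how far can she trust it?**

She inoculates sap and broth at OD600 0.1 on every surface, incubates for 24 hours at 28°C, and records growth. Each combination needs a cell-free blank because negatively charged CMC may hold the positive dye. She empties the wells, applies 1% crystal violet for 25 minutes, washes three times, and photographs at least ten fields per condition, repeating with independent cultures. Coverage is stained area over total area. She takes the blank-corrected sap value from the coating that best distinguishes cultures from blanks.

That value is provisional, since evidence for the coating is limited and still wells omit flow. She should run the model with both bare and coated values and check it against inoculated stalks.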